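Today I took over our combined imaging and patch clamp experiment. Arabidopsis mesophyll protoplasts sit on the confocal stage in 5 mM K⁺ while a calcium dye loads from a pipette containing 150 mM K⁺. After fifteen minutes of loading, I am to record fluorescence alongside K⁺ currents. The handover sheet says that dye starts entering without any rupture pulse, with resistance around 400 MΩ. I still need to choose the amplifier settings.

Dye entry at 400 MΩ suggests that these cells go whole-cell before reaching a gigaseal. Parking them at −70 mV during loading would invite a swelling inward current and cell loss. I'll approach at a 0 mV command, load there, and return there for 20–30 seconds after each sweep, accepting that K⁺ channels remain open. Holding current should usually subside and level out inside ten minutes, after which small steps will check resistance and access. Only one lab's experience backs this, so I'll watch drift and survival in my first cells.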